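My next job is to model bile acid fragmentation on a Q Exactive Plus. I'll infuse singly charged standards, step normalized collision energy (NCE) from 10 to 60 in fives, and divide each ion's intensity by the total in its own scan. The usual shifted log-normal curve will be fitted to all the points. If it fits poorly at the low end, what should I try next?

Spray drift is what most people would blame, but normalizing within each scan largely cancels it.

I notice instead that the model assumes a smoothly changing input right down to the equipment's lowest setting. If the real input levels out early, the data acquire a corner, and a smooth function has to compromise on either side.

Here that could distort the estimated onset of fragmentation. Adding parameters might hide the misfit while leaving me describing the instrument as though it were bile acid chemistry.

On the HF model, lipid mediator curves often stay level from 10 to around 18, conceivably because of an energy floor. I can't assume that number here, especially as sturdy ions may stay intact well beyond it.

So I'd next compare replicates at 10, 18 and 20, adding low points if the first two differ and moving upward if all agree. Given a plateau, I'll keep one measurement inside it, sample every one or two units just past its edge, and refit without the lower points. The residuals should lose their pattern if this is the trouble. Either way, I'll quote fitted values only above the edge.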